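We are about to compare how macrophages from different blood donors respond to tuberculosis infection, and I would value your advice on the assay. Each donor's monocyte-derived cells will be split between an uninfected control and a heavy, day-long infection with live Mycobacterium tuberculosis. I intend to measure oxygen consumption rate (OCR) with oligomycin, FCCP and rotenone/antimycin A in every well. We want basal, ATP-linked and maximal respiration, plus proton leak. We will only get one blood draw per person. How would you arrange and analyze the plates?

Reserve wells that never see FCCP, starting with your first donor. In infections like yours, FCCP leaves OCR after rotenone/antimycin A higher than it was at baseline. Treating that as non-mitochondrial consumption gives you negative basal respiration and proton leak. Leaving FCCP out restores positive values.

1. Divide each donor's infected cells into standard wells and matched background wells, and do the same with the uninfected cells. You cannot borrow the uninfected background, because heavy infection increases non-mitochondrial OCR even in the absence of FCCP.
2. Measure baseline everywhere, and then add oligomycin at a final concentration of 1.5 µM.
3. Add 1 µM FCCP to the standard wells and vehicle to the background wells.
4. Add rotenone and antimycin A to all wells at 2.5 µM each.
5. For each donor and condition, average the final OCR of the background wells and call it N.
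6. Calculate basal respiration as baseline − N, and proton leak as post-oligomycin OCR − N.
7. Calculate ATP-linked respiration as baseline − post-oligomycin OCR. It needs no adjustment.

Maximal respiration has to come from the standard wells, and this design does not reveal how much of their peak is non-mitochondrial. Work it out twice, once as peak − N and once as peak minus those wells' own final OCR.

If the infection effects and donor differences hold both ways, report them and say that they held with either background. If they change, show both versions and avoid ranking donors on maximal respiration. In that event, base your donor comparison on ATP-linked respiration and on the basal respiration and proton leak calculated with N.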